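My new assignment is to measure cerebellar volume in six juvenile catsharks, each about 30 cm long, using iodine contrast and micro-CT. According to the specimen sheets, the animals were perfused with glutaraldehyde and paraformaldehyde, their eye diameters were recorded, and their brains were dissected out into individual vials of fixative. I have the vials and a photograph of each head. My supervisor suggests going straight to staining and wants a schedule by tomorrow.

Sharks, iodine and CT make me think about lenses. When a brain is scanned inside a stained head, the two lenses become dense enough to harden the beam and throw shadows over tissue near the orbits. In that setting I would slip them out through the edge of the cornea beforehand and leave the eye cups behind.

But what I have in these vials is isolated brain. No part of the eye will enter the stain or the scanner, so that source of shadows does not exist here. My supervisor is right, and I can begin without further dissection.

I will measure the width of each cerebellum, then immerse the brains in 1% iodine and 2% potassium iodide (w/v) in water. Exposed tissue should stain sooner than a whole head, so I will scan the first brain early and repeat until the cerebellum has sharp boundaries and contrast through its depth. Afterwards I will measure the widths again to report shrinkage, and segment in the ordinary way.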